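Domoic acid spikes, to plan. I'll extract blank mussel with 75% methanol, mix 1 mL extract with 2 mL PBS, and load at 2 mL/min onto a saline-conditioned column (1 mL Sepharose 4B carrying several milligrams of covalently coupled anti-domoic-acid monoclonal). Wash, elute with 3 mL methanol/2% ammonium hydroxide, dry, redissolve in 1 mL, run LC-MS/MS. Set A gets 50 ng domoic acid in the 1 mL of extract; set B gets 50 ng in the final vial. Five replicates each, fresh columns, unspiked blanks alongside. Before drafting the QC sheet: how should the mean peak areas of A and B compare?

I'll follow the spike through, taking B's final vial to contain processed blank mussel extract. Both sets then share any ion suppression from mussel residue, leftover PBS, saline or column bleed, so A/B measures recovery from loading onward.

Methanol is my first concern, because besides extracting the analyte it can weaken antibody binding. Dilution brings it to 25%, and loading 3 mL takes only 90 seconds. Immobilised antibodies commonly tolerate brief exposure at around that level. There is also plenty of reserve: 50 ng is 0.16 nmol, while roughly 3 mg of IgG offers 40 nmol of nominal sites. Even if only a tenth worked, I'd have a 25-fold excess at about 4 µM in the bed. A typical nanomolar affinity would have to weaken a hundredfold or more to cause much breakthrough, which seems unlikely. PBS and saline keep conditions suitable for binding, Sepharose has little attraction for this small polar molecule, and about 30 seconds of residence is ordinary for such columns.

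Next I consider release and drying. Ammoniacal methanol disrupts the antibody, which is what I want, and fresh columns make lasting damage irrelevant. Three bed volumes should release most of the analyte. The ammonia evaporates, while domoic acid is nonvolatile and should tolerate brief base exposure and gentle drying. It has little tendency to stick to polypropylene and should redissolve readily in a mostly aqueous solvent. I would expect only small losses here.

Both sets nominally finish at 50 ng/mL, so I expect their mean areas to be close, with A slightly lower, at roughly 85–100% of B. On the QC sheet I'd enter 100 × A/B, after subtracting any blank signal, as recovery through cleanup and reconstitution. It doesn't cover extraction from tissue, because A is spiked after that step.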